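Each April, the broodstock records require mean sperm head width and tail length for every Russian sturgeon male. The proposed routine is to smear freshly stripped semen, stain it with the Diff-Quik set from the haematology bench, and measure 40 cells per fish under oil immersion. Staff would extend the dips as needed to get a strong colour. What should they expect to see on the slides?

Expect swollen heads and faint tails. Standard Diff-Quik already inflates these heads, and a minute per solution inflates them markedly without making tails clear. Five-second dips avoid visible swelling but leave tails barely visible. Use the following procedure instead.

1. Obtain Spermac, because it makes both structures measurable. Follow its whole sequence, since the handling differs from Diff-Quik as well as the dyes.
2. Prepare the smear for staining with 5 minutes in the kit fixative and 15 minutes of air-drying at 37 °C.
3. Apply A, B and C for 1 minute each. Wash with tap water after each to remove excess stain, and air-dry before imaging.
4. Split one sample among Spermac, Diff-Quik and an unstained, unactivated phase-contrast mount, because fixation may cause slight shrinkage. Measure about 30 heads and tails from each, coding the images so that expectations cannot guide you.
5. Use the unstained cells to judge distortion. Larger heads suggest swelling, smaller heads suggest shrinkage, and shorter tails suggest missed or broken tips.

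Enter the Spermac measurements in the broodstock records.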